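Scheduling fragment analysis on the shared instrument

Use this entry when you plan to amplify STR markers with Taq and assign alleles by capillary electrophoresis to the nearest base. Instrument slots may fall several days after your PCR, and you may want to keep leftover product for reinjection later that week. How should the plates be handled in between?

1. **Stabilize waiting product as soon as cycling ends.** Use −20°C, about 3 mM final EDTA, or 30 µL formamide per 10 µL product. Taq otherwise stays active. In Y43CS Y-STR reactions, a peak about one base too long develops even at 4°C and displaces susceptible alleles within days on the bench.
2. **Keep enzyme and final extension to what the assay needs.** More of either enlarges that peak.
3. **Test each assay before storing it untreated and unfrozen.** Kits differ, and yours might shift too. Size a control immediately, then rerun untreated and stabilized portions after the longest, warmest delay you expect.
4. **Compare positions with the fresh trace.** A completely shifted allele looks perfectly clean. Storage is adequate if neither portion changes, whereas a longer peak in just the untreated portion makes step 1 permanent.
5. **Reamplify shifted samples that lack a fresh trace.** Repeating the denaturation will not restore their sizes.

If your assay has not passed this test and you cannot inject now, put the plate in the freezer.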